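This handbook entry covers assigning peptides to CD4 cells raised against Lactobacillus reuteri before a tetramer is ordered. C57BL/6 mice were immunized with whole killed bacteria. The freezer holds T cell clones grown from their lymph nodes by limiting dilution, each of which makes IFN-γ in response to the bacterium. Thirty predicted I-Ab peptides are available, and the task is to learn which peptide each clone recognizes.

Priming with whole bacteria can hide epitopes when cells are assayed straight from the mouse, where each specificity may be too rare to count. That calls for peptide immunization followed by bacterial recall. These cells are already cloned, so every T cell in a well shares one specificity, and ordinary peptide recall is appropriate.

1. Rest each clone after its last stimulation, because recently activated cells raise the background.
2. Plate it with irradiated naive C57BL/6 splenocytes, which supply the matching class II molecule.
3. Add each peptide to separate replicate wells, so that a response identifies one candidate.
4. Include no-antigen and irrelevant-peptide wells to define background, and killed bacteria to confirm that the clone retains its reactivity.
5. Measure IFN-γ and titrate any positive peptide, since a response only at high doses may be a cross-reaction. If only bacteria stimulate the clone, its epitope probably lies outside the panel.
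6. Test the resulting tetramer on the clone, then in colonized and sham-treated mice, because injection and colonization may prime different cells.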